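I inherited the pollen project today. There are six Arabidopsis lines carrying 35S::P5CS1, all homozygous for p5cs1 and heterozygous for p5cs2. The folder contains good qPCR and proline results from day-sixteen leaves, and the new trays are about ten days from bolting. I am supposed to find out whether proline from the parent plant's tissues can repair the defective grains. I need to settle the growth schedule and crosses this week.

Every measurement in that folder predates flowering, which is when 35S-driven P5CS can shut down. My instinct is to avoid stress and throw out any lines that fade, but I could lose all six. Keeping them on plain water could mean scoring flowers that never had extra proline.

So I will water with 100 mM NaCl, 5.84 g per liter, twice a week from the start of flowering until I finish. That can return floral proline to around normal. I need wild type, mutant and transgenics on both regimes, especially the salted mutant, since salt changes proline metabolism by itself.

Only one group's work supports this, and the mechanism is unsettled. I will therefore assay at least three inflorescence samples per group. Unless salted transgenics clearly beat salted mutants and come near unsalted wild type, a negative tells me nothing.

Then I can score flowers formed under treatment and cross onto wild-type pistils, looking for transmission to rise from almost zero toward half. I will lower the dose if wild-type pollen suffers and check the promoter's pattern with GUS. I should also request a pollen-driven positive control and a tapetum line before generalizing.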